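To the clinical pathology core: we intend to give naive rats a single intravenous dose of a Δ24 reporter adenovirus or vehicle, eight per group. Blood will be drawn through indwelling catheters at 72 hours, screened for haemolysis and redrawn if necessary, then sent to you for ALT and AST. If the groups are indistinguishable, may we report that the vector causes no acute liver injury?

Haemolysis, which inflates AST, is the commonest concern with such samples, but your screening handles it.

Our hesitation is that three days of biology would be judged from one tube. Leakage markers are cleared once their release stops, so when separate mechanisms strike at separate times, the earlier may leave no trace in a sample suited to the later.

In mice, Δ24 vectors can raise enzymes at about 12 hours, probably through capsid-associated killing of liver macrophages, with normal values again by 48–72 hours. That later window is when injury linked to viral gene expression can appear. If rats behave similarly, you could declare an injured liver untouched. We can only suspect that they do, particularly as mouse findings vary from lab to lab.

Your result would support only "no elevation detected at 72 hours". For the broader claim, send us blood from both groups at about 12 hours as well as 48–72 hours, since neither suffices alone, and request LDH with the transaminases. Use the catheters to check the timing first in a few treated and vehicle rats at 6, 12, 24, 48 and 72 hours, then fix one early and one late draw for the full study.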